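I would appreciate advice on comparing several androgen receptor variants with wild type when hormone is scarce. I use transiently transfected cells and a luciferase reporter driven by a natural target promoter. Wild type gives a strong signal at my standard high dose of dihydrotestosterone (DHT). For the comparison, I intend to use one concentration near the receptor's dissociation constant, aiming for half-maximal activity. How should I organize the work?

Choose that concentration from your reporter's measured curve. A natural promoter can need far more hormone than affinity implies, leaving every variant at baseline. In COS-7 cells, PSA can respond strongly to 10 nM DHT yet barely register 1 nM, where a tandem-element reporter works well.

This pattern is not reported everywhere, so test it in your cells. Titrate wild type from 0.1 to 100 nM on both your promoter and a tandem-element reporter, including vehicle, 2, 3 and 5 nM. Then compare variants on whichever reporter clearly responds at low hormone.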